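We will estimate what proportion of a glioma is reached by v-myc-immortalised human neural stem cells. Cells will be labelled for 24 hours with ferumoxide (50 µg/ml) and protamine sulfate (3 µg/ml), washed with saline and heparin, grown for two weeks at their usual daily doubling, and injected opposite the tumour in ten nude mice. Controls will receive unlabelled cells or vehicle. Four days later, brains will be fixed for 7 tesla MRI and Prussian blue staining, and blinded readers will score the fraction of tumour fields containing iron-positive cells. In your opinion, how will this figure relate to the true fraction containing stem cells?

Prussian blue detects ferric iron deposits, and MRI detects their magnetic effect. Either reports a stem cell only if that cell still carries enough iron. The particles are not replenished, so each division roughly halves the load.

One concern is loss through division or export during the four days in the brain. At most, daily doubling would give a sixteenfold dilution, and growth there is probably slower, so freshly labelled cells would often remain detectable. The much larger loss comes before injection. Two weeks of daily doubling means fourteen divisions, or about a 16,000-fold dilution. A rough starting load of 10 to 20 pg per cell falls to around 0.001 pg, comparable to or below a cell's own iron content. Staining typically fades after roughly five to eight divisions. Uneven inheritance may leave a few slowly dividing cells marked, but they will be a tiny, unrepresentative minority. The graft will be essentially unlabelled when it goes in.

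Some iron-positive fields may still appear, because tumour bleeding and the implantation track leave haemosiderin in macrophages. These would be present even if no stem cells reached the tumour. The unlabelled-cell and vehicle controls will reveal this background, and the labelled group should look much like them whether migration is extensive or absent.

The figure will therefore badly underestimate any substantial true coverage, probably falling near zero once control background is subtracted, and it cannot be read as a failure to migrate. The remedy is to expand the cells first, label them during the last 24 hours, and confirm loading by staining an aliquot on the day of injection. Coverage should also be checked with a marker that division does not dilute, such as a stable reporter or v-myc detection, since a general human marker would also stain a human glioma.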